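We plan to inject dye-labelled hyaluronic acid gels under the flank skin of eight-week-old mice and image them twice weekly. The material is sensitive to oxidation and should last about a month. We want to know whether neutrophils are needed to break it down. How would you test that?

Be careful with any design that depends on reaching every cell of one type. Those you miss keep working, and the whole type looks unimportant. Plasmids electroporated from an adult mouse's brain ventricle, for instance, miss nearly all sphere-forming stem cells, probably because the route favours the lining. Unchanged sphere counts after such a knockout say little.

Antibodies likewise leave some neutrophils in your gel, probably enough to oxidize it almost on schedule, so you could wrongly dismiss them.

Test function instead. Compare gp91phox-deficient mice, which lack the phagocyte oxidative burst, with controls matched for sex and background, and expect degradation essentially to stop. Then irradiate normal mice, transplant stem cells, and sample gels during the plateau and as breakdown begins. Breakdown resuming as neutrophils arrive supports a key role for them, without excluding macrophages.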